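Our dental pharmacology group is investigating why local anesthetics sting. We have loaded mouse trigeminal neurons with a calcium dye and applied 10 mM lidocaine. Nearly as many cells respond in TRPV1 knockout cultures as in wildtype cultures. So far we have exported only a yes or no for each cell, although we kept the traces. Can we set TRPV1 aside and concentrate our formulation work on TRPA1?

Go back to the traces and measure response amplitudes before deciding. Lidocaine activates both channels, so a neuron can lose a substantial part of its signal and still cross your threshold. Compare peak fold changes as well as responder percentages, summarizing each animal separately.

Then run a trigeminal pilot with wildtype, each single knockout and double knockout cells. In separate wildtype dishes, begin 1 µM BCTC or 100 µM AP-18 three minutes before lidocaine. Similar reductions with BCTC and TRPV1 deletion would favor a direct TRPV1 contribution.

A much larger loss after deletion would raise another possibility, that TRPV1 helps keep TRPA1 responsive. With the nitric oxide donor SNAP, deletion can remove nearly all TRPA1 responses, while blockade leaves most and mustard oil remains active. If you see that mismatch, try restoring responses with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes, including untreated and double knockout controls.

I would not expect that collapse with lidocaine merely because it is a weak agonist. The SNAP evidence is narrow and results differ across labs, so check in your own tissue.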